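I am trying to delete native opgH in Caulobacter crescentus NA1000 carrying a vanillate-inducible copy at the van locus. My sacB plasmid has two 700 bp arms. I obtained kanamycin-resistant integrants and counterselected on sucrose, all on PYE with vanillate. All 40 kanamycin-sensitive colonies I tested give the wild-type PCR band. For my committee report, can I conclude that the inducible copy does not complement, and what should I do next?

Reporting failed complementation would blame a construct that may be perfectly good. This deletion can be unrecoverable in PYE even though the same genotype, once made in M2G minimal medium, grows normally in PYE with vanillate. Equal arms predict half deletions only if both outcomes survive equally, so further picking is unlikely to help. Rebuild in M2G at 30°C.

1. Autoclave agar in water for 1.5% final. After cooling, add 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. Omit the agar for broth.
2. Start again from transformation, using M2G with 0.5 mM vanillate for recovery, kanamycin selection, outgrowth, sucrose counterselection and patching. This matters most. The vulnerable stage is unknown, so do not reuse your PYE integrants.
3. Give each plating three to five days, judging by colony size.
4. Test about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside both arms. The chance of missing a deletion of frequency f in n independent colonies is (1−f)^n. No hits in 24 puts f below about 12%, and that would be the time to recheck both medium and complementation.
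5. Spot dilutions with and without vanillate, and examine the cells. Induced cells should look normal, while washed, uninduced cells should bulge near the stalked pole after about five hours in PYE, or later in M2G.
6. Maintain the verified strain in either medium with vanillate, but go back to M2G to add any construct. Depletion is still lethal in M2G, so keep the inducer in.

In your report, say only that the deletion was not recovered in PYE. The low osmolarity of PYE is the likely cause, since periplasmic glucans protect the envelope in dilute surroundings, but the evidence is qualitative and M2G also alters nutrition and growth rate.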